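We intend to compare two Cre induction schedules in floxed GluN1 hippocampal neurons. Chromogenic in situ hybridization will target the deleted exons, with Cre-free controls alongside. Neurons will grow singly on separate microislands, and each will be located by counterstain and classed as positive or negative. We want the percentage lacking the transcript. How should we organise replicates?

A stain that reaches full darkness early can disguise loss, much as surplus carrier keeps protein import looking normal in defective yeast. In packed CA1, nearly normal GluN1 colour can conceal about half the neurons lacking NMDA currents, probably because positive cells obscure negative ones.

That requires cells to contribute to a shared signal. Yours sit alone and each gets its own verdict, so a dark neuron cannot cover for a blank one.

Go ahead with the staining. Split each independent culture preparation between both schedules and the control, and count coded coverslips. Calculate the negative percentage for each, then compare schedules in pairs, with preparations as your replicates.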